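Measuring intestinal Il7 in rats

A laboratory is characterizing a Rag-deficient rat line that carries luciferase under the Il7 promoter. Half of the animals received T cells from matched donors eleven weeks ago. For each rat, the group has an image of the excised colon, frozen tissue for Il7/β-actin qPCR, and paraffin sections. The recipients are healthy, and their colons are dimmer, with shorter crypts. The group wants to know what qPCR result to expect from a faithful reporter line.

The shorter crypts matter most, because epithelium makes colonic IL-7. Total light reflects producer number multiplied by promoter activity per producer. Epithelium also supplies much of the β-actin RNA, so its loss largely cancels in normalized qPCR. Demanding that both assays fall could therefore disqualify a faithful reporter.

In lymphopenic mice, surplus IL-7 expands the epithelium and apparently represses its own gene through the IL-7 receptor. Restored T cells consume the surplus, allowing the epithelium to shrink and repression to ease. Light can fall clearly while Il7/β-actin rises modestly. Results differ among laboratories, so treat this as a prediction to test in rats.

Estimate producer number from producers per crypt and crypt number, and use Ki67 staining to assess proliferation. Then calculate, for recipients relative to controls:

Per-cell activity change ≈ fold change in light ÷ fold change in producer number.

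This estimate should move in the same direction as qPCR. Check the sections too, since the prediction may fail if producers are rare and selectively lost, or if infiltrating leukocytes add substantial RNA.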